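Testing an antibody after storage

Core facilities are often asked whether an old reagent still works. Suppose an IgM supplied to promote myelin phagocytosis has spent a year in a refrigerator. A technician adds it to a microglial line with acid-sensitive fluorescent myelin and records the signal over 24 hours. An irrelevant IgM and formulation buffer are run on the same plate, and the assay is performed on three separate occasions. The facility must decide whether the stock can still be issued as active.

An active stock must raise uptake above what the cells achieve with buffer. Outperforming the irrelevant IgM is insufficient, since that reagent may hold uptake below baseline. Were it to remove a quarter of the signal, a stock with no remaining effect would score about 1.33 against it.

First confirm that doses and buffers were matched, preservatives were removed and complement was present, as a good stock can fail without complement. For each occasion, use background-corrected curve areas to obtain three quantities:

- Stock divided by buffer measures activity.
- Stock divided by irrelevant IgM assesses specificity.
- Irrelevant IgM divided by buffer measures the control's own effect.

Compute confidence limits on the log scale across occasions, convert them back, and record all three results. Issue the stock as specifically active only if the first two intervals both exceed 1. Passing the second alone leaves activity undemonstrated.

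How widely control IgMs suppress uptake is unknown, because the evidence concerns just one product. Track the third quantity in every run, and test a different nonbinding IgM if it strays from 1.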